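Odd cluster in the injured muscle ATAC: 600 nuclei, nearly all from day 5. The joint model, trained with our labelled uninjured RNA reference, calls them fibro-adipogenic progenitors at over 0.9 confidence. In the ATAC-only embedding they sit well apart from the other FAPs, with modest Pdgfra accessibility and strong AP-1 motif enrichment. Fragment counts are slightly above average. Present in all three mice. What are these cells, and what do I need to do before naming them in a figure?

My best bet is injury-activated FAPs. Day 5 timing, strong AP-1 enrichment and reduced Pdgfra accessibility all fit, and three mice argue against a one-off artefact. The 0.9 confidence adds little, though, because an uninjured reference can only offer the nearest label it knows.

I would check these possibilities in order, starting with pseudobulk coverage tracks beside your other clusters:

- Activated FAPs should retain accessibility at Col1a1, Dcn and FAP-specific distal peaks, while gaining it at Postn, Tnc, Cthrc1 or Adam12. Strong Acta2 and Tagln would suggest a myofibroblast-like state.
- Another injury-induced population could have been given the wrong label. Look at Myod1, Myog and Pax7 for myogenic cells, Ptprc and Spi1 for macrophages, Rgs5 and Notch3 for mural cells, and Scx and Tnmd for tenocytes. Relabel if one of these programmes replaces the FAP one.
- Doublets, especially of FAPs and macrophages, are worth excluding, although slightly higher counts are weak evidence. Run AMULET or scDblFinder per library and look for both lineages within individual nuclei. Remove flagged nuclei and see whether the cluster survives.
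- Handling stress also induces AP-1, particularly if you digested the tissue warm before isolating nuclei. Suspect it if AP-1 is raised across cell types in those preps and the cluster has little else to distinguish it.

Then call peaks on the cluster itself, since peaks absent from every other population argue strongly against doublets. Repeat the label transfer with a public muscle regeneration RNA time course that includes day 5 or thereabouts. If your model trains its embedding with an RNA label classifier, also try it with that loss off and assign labels by nearest neighbours, since such training can inflate confidence on cell types the reference lacks.

If FAP identity holds in each mouse, call them "injury-associated FAPs" and show the marker tracks and per-mouse proportions. If it stays ambiguous, use "AP-1-high stromal cells", provided the stromal markers are there. Should the cluster become a main claim, stain day 5 and uninjured sections for PDGFRα with FOSL1 or c-JUN, which also tests whether the state exists before dissociation.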